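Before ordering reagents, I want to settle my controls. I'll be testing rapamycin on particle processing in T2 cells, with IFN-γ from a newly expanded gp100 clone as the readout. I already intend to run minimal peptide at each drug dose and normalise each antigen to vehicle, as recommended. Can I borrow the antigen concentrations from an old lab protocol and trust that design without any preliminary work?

I can keep the design, but I have to establish the match myself. I should expect treated T2 cells to elicit less IFN-γ with both antigens, even after extensive washing, probably through suppression of a step they share. The peptide wells are there to show me how large that loss is.

If the old peptide concentration saturates this batch of T cells, those wells could barely move while the particle response drops. I would then mistake a badly matched control for a processing defect. Healthy cells with normal early uptake and MHC-I would not settle anything, because those readings look fine even when the response falls.

First, then, I'll titrate both antigens and pick concentrations giving similar responses on the rising part of each curve. Next I'll try rapamycin against vehicle at that peptide concentration with my own wash, to see what suppression I face. In the full experiment I'll compare the two drug-to-vehicle ratios at each dose, considering processing only for a difference that uptake can't explain. The titration goes on the calendar first.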